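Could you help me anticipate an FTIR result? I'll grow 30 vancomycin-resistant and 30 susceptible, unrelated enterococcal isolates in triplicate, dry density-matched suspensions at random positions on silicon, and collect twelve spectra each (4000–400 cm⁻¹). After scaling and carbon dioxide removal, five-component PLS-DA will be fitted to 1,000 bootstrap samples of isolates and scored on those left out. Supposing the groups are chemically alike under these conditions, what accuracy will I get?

My first thought is that thousands of spectral variables and only 60 independent isolates give PLS-DA plenty of room to fit noise. Five components could produce convincing separation in the training score plots. For that to raise the reported accuracy, though, the chance patterns would have to recur in isolates the model has never seen, and with chemically alike groups they should not.

So I look for a route by which information could leak. Splitting individual spectra would let the model recognise an isolate from its replicates, but you resample whole isolates, keeping their cultures and spectra together. The isolates are unrelated, positions are randomised and densities are matched, which removes the obvious proxies for resistance. The component number is fixed, and scaling and carbon dioxide removal do not use the labels, so I see no meaningful leakage there.

That leaves sampling variation. Each bootstrap omits about 22 isolates, so individual scores will scatter by roughly ten percentage points. Averaging 1,000 rounds steadies the estimate, but reuses the same 60 isolates, so their accidental differences can leave the mean several points from chance. A class overrepresented in training is also underrepresented among those left out, which can pull accuracy slightly downward.

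I expect a mean held-out accuracy of about 50%, plausibly anywhere from the low 40s to the high 50s for your particular collection, with single rounds often falling between 30% and 70%. Training accuracy may be much higher, but your validation should correctly show no real discrimination.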